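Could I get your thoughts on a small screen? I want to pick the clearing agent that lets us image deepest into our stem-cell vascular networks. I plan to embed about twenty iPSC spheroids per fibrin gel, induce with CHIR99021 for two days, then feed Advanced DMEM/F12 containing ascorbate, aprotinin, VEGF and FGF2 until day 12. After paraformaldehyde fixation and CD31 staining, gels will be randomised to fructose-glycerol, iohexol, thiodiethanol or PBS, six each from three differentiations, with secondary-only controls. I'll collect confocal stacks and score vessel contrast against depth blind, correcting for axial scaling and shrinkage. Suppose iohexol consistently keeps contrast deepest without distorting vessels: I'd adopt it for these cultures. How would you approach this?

These clearing agents are mostly used on cell-dense tissue, where proteins and membranes scatter light and fixation leaves a firm scaffold. Here we have dense spheroids in a gel that is mostly water, so we should ask whether that gel will survive and whether there is scattering to remove.

Sprouting cells digest fibrin, but aprotinin restrains that during culture, and paraformaldehyde then crosslinks both matrix and cells. Concentrated clearing solutions could still draw out water and compress the gel, making vessels seem easier to reach. We are correcting for shrinkage and requiring undistorted vessels, so that is unlikely to produce a false winner. Fibrin fibres and cells both scatter light, which gives index matching something to work on, and the PBS arm shows how much we gain.

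Next, antibody may not reach the spheroid cores, so fading CD31 could reflect poor labelling. However, we stain before randomising, which gives every arm the same limitation. That could hide a difference between agents, but it is unlikely to create a consistent advantage for iohexol. The secondary-only controls cover background from antibody trapped in the fibrin.

The media also differ optically and chemically. Their refractive indices change the apparent depth, which the axial correction handles. Thiodiethanol can dim some fluorophores, and a mismatch with the objective can blur deep planes. Those effects would matter if we were claiming that one agent makes tissue intrinsically more transparent. Since we are choosing what works with our stain and microscope, they are legitimate parts of the result.

I would go ahead as planned. If iohexol consistently preserves contrast deepest without distorting vessels, I am fairly confident that adopting it for these cultures carries little risk of being the wrong choice.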